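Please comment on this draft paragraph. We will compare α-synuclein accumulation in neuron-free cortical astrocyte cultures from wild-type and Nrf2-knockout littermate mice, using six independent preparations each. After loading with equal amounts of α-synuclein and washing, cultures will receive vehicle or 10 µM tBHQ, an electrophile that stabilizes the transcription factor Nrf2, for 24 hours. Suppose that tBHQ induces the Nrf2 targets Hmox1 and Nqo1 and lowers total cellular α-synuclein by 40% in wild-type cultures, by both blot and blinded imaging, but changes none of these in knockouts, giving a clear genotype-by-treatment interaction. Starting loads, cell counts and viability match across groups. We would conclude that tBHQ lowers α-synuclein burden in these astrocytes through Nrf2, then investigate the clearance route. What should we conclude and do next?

Let's see whether anything besides Nrf2 could give you that pattern. The natural suspect is tBHQ itself, since electrophiles modify many proteins and could alter protein disposal independently. But a wholly independent effect should also appear in the knockouts, and yours show none. Another tBHQ target might cooperate with Nrf2, though that would leave your claim intact, because you aren't saying Nrf2 activation is sufficient.

Could the knockouts simply be too sick to respond? That is plausible beforehand, as Nrf2 loss is known to weaken antioxidant defenses. However, viability and cell counts match, which also argues against the wild-type decrease coming from the death of heavily loaded cells. Different uptake doesn't explain it either, because starting loads match and treatment begins after washing.

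What about the measurement? A blot of soluble protein can mistake aggregation for loss, and imaging can mistake dispersal of bright puncta for loss. You are measuring total cellular α-synuclein, and the blot agrees with blinded imaging, so an artifact would have to fool both to a similar degree. I see nothing here that suggests one. The cultures contain no neurons to supply the effect, and six independent preparations per genotype, with a clear interaction, test the difference in responses directly.

That leaves the possibility that the astrocytes release the protein instead of degrading it. This would matter biologically, but your sentence says that cellular burden falls, which is true either way. It belongs to the question you have already put next.

If the results come out as described, I would be confident in concluding that tBHQ lowers α-synuclein burden in these astrocytes through Nrf2. Keep the paragraph as written and move on to the clearance route, beginning with a time course of α-synuclein in cells and medium to distinguish degradation from release.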